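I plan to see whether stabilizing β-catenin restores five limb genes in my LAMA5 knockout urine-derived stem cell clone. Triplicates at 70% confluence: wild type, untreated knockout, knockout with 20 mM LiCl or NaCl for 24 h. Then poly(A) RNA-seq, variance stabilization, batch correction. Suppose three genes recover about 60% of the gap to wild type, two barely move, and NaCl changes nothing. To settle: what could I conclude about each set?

A knockout cell receiving 20 mM LiCl first meets an osmotic step of roughly 40 mOsm and adjusts its volume within minutes. NaCl imposes the same step without changing expression, so salt stress is an unlikely explanation.

Over the next few hours, lithium enters and inhibits GSK3, allowing β-catenin to accumulate. Feedback may soften the signal, but lithium remains present until harvest, and a brief rinse is too short to erase most transcript changes. Promptly lysed cells should therefore still report the treated state.

Meanwhile, the cell also experiences altered regulation of other GSK3 substrates and inhibition of inositol monophosphatase. These effects can be substantial at 20 mM, and 24 hours allows secondary responses. They limit the attribution of the recovery without making it spurious.

The three genes are thus partially restored by lithium, consistent with β-catenin acting downstream of, or parallel to, LAMA5. Loss of recovery after CTNNB1 knockdown would establish β-catenin dependence, though not direct regulation. The other two are not restored at this dose and time. If AXIN2 or NKD1 rises in the same data, pathway activation was insufficient for those two, which could still require β-catenin together with another input or longer exposure.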